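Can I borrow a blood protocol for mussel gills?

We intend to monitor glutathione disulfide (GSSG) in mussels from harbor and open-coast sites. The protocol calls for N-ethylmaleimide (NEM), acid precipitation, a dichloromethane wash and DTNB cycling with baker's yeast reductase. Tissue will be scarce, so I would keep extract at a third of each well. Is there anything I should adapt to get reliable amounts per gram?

Dichloromethane is the standard wash, but at your loading it takes away about half the cycling rate. Samples can then read twofold low against unextracted standards. That figure comes from neutralized GSSG standards, so treat it as a warning for gill extracts, where the exact loss may differ. Chloroform and ethyl acetate are worse, while octanol retains almost the whole rate.

After blocking with NEM, add 5 µL of 60% trichloroacetic acid per 150 µL of homogenate and centrifuge. Give 150 µL of supernatant three two-minute shakes, each with a fresh 750 µL of octanol and followed by a 30-second spin. Octanol floats, unlike dichloromethane, so keep the bottom layer. Mix that with 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base.

Treat your standards identically. That should remove calibration bias, but only the solvent change saves the signal you need from scarce tissue. Spike some homogenate with GSSG to check for recovery near 100%, and build your monitoring protocol around octanol.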